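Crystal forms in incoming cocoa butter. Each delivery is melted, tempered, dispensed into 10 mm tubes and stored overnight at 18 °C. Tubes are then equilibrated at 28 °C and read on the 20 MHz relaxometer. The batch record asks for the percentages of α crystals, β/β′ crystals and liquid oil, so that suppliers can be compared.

1. In replicate, acquire about 100 µs of FID plus CPMG echoes covering the liquid decay. Echoes help distinguish semisolid from oil.
2. Fit the amplitudes below by non-negative least squares. With only one function per phase, unfitted β/β′ can masquerade as α, sometimes a quarter of the signal.

| Class | Function | Fixed grid |
|---|---|---|
| α | exp[−½(t/T)²] | 11–13 µs, 20 linear |
| β/β′ | exp[−½(Bt)²]·sin(At)/(At) | A = 0.145–0.190 rad/µs, 40 linear |
| β/β′ | exp(−t/T) | 17–45 µs, 100 logarithmic |
| Semisolid | exp(−t/T) | 50 µs–2 ms, 100 logarithmic |
| Liquid | exp(−t/T) | 2 ms–1.2 s, 100 logarithmic |

3. Optimise B once on well-tempered butter (typically 0.060–0.067 µs⁻¹), then hold it so that batches stay comparable.
4. Divide each class sum by the total. Pool both β/β′ rows, because they describe the same crystal class, and record semisolid separately.
5. Never widen the α range to improve residuals, because this invites false α.
6. Confirm representative batches by diffraction, since the fractions are semi-quantitative and validation is limited.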